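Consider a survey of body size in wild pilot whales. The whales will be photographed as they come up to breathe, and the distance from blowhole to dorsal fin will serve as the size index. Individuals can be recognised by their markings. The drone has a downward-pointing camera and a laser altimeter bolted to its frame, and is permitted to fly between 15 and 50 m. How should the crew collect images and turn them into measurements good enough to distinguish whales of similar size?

The natural first choice is to fly as low as permitted, where each pixel covers the least whale. The geometry shows why pixel size alone cannot settle the matter.

1. A span L at distance H forms an image of size Lf/H, where f is the focal length. If the image covers n pixels of pitch p, then L = npH/f. Calibrate the lens to establish f and correct distortion.

2. A laser fixed to the frame tilts with the drone. For a reading R at an angle θ from vertical, use H = R cos θ.

3. Small errors combine as ΔL/L ≈ Δn/n + ΔH/H. Climbing makes a given pixel error more important and a given height error less important. A hypothetical 0.2 m height error changes length by 1.25% at 16 m and 0.4% at 50 m.

4. The closest view therefore need not be the most precise. Indeed, laser-scaled lengths of straight, stationary dolphins, taken with a 25 mm lens on a Micro Four Thirds camera, scatter by about 2–3% from 16 m and about 1% from 40–50 m. The excess could arise from faulty height readings or from differences in image marking and processing.

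5. For surfacing dolphins measured from blowhole to fin, climbing helps some set-ups and harms others, and can reduce the number of usable frames. The height for these whales must therefore be found by comparison.

6. Float a target of known length T, matching the blowhole-to-fin span. Photograph it on about ten separate hovers each at 16, 30 and 45 m. At each height, percentage bias = 100 × (mean estimate − T)/T.

7. A rigid target does not arch or roll, so take scatter from the whales themselves. Make repeated passes over recognisable individuals at all three heights. Divide each whale's standard deviation by its mean, and pool these values within each height.

Run the survey at the height with the lowest scatter on the whales and acceptable bias on the target.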